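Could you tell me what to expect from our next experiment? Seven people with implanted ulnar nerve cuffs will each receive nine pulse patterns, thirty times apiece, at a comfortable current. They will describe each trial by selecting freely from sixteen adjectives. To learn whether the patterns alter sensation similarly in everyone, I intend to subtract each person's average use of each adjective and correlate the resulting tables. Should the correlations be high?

They depend on something besides sensation, because you are lining up answers by label when each respondent has a personal way of assigning labels. A shared change then shows up in different places in different records, and a correlation gives it no credit.

Imagine that bursts raise "flutter" in one participant and "quiver" in another. After your subtraction, the first still has a rise under "flutter", where the second has nothing. Removing a baseline shifts a column up or down, but cannot move a change into another column. So your correlations may be very low even if everyone finds the same patterns alike, and you might abandon patterns that work consistently.

Ask instead how far apart the patterns lie in each person's own vocabulary. Using perceived trials only, run principal component analysis on each person's proportions, centring without standardising, and retain 95% of the variance. Compute the 36 unique Euclidean distances among the nine patterns, leaving out the diagonal. I can't promise how well these will agree, but they don't depend on which adjectives carry the change. Correlate them between every two participants, and use the mean as your measure of agreement.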